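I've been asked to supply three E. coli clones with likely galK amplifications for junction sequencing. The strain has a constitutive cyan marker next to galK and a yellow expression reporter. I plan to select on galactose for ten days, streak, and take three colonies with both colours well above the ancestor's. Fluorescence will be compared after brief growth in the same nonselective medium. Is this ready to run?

The obvious objection is that growth differences under selection distort fluorescence, but my comparison is in nonselective medium.

I am, however, inferring an event from its effect on a bystander. That kind of test loses real cases whenever the bystander is unaffected. Here a duplication can stop short of cyan, leaving a clone with extra galK and an ordinary marker. It becomes a wrong conclusion when someone calls that clone single-copy, or counts it as a promoter mutant.

My plan draws conclusions only from raised cyan. That is the direction in which the marker works: increased marker signal, together with increased expression, supports amplification. I make no claim about the colonies left on the plate.

So it's ready. I'll pick three that are bright in both channels and send them for junction sequencing as planned.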